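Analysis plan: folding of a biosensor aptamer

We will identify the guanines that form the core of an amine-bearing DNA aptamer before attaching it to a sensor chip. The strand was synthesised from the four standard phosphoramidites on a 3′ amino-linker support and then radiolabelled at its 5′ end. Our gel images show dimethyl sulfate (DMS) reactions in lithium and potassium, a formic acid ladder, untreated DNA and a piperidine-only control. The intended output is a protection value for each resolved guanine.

Bands will be assigned by the conventional rules, with the ladder read as A+G and the DMS lanes as G. Those rules would need changing if the amine were carried on 5-aminoallyl-dU, which gives bands in both reactions and shifts the count when mistaken for silent thymine. Our amine is on a terminal linker, and all the bases are ordinary, so the problem does not arise.

We will list the purines and their labelled fragments, taking cleavage at residue n to leave n−1 nucleotides. Numbering will be fixed on a recognisable cluster, since the smallest products may have been lost. Bands strong only in the ladder will be called A, and those shared with the lithium DMS lane will be called G. We will confirm that the resolved ladder matches the purine count, with gaps at C and T.

After background subtraction and normalisation to total lane signal, protection will be calculated as 1 − (potassium intensity / lithium intensity). Strongly protected guanines will be reported as candidates for the quadruplex core.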